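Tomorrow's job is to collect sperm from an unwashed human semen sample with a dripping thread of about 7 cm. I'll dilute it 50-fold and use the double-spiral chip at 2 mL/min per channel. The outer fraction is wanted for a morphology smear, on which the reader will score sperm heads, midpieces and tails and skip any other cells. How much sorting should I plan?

I'll run it once and keep the outer output. Sperm reach that outlet whether semen is of low, intermediate or high viscosity, and collecting them is all I have to do.

The long thread did make me pause. Above 4 cm, unwashed semen sends most leukocyte-sized beads out alongside the sperm on the first pass, even at this dilution. If I needed those larger particles removed, I would put the outer fraction through about four passes, dumping the inner fraction each time, because separation only comes back after the first one or two.

But this fraction is going onto a slide where sperm are scored individually and other cells are ignored. Leukocytes in the field won't change the score. Further passes would take time and lose some sperm for a purity that the reader has no use for.

So I'll dilute the liquefied sample, pump it at the planned rate and confirm under the microscope that the outer collection contains sperm. Then I'll prepare the smear from that single pass.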